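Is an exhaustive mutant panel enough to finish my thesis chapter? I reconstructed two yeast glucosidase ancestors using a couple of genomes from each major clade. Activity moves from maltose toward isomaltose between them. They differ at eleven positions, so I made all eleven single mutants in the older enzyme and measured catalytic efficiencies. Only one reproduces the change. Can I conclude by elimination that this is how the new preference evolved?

Not yet, because elimination works only if your list of eleven is right. A couple of genomes per clade can make several recent gains of a residue look like one old gain. That mutation would still work beautifully in your assay, while the real cause, possibly a weaker one, might be missing from the panel.

The most useful thing you can do is fill in each clade, particularly its earliest-diverging species. Take all usable genomic and transcriptomic homologs, add close outgroups, and infer the tree, ancestors and differences again.

Now trace your winner. How probable is each state at the two nodes, and how often does the residue arise? Be suspicious if it appears in separate nested groups but not their early-diverging relatives. There is no established safe sequence count, so subsample your expanded collection and see whether the answer stops changing as it grows.

Test the new list in the new older ancestor, including combinations, and retest the strongest candidate in another reconstruction. Unless both timing and activity survive, your chapter should say that the mutation can produce the preference, with its timing conditional on sampling.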